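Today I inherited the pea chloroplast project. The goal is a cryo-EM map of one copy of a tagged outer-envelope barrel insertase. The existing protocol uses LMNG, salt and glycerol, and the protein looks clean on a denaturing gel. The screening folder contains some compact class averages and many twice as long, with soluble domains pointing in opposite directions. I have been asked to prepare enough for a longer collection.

Copies facing opposite ways are unlikely to have sat together in one membrane, so I suspect they paired after extraction. Collecting more images would leave me either discarding much of the sample or interpreting barrels that the contact may distort. I should prevent the contact from forming.

Arginine helps with fungal SAM, but this target needs its own test. I will heat purified protein with candidate additives from 20 to 95 °C at 1 °C per minute, including buffer and water controls, and follow both aggregation and unfolding. That only gives me a shortlist, since stability does not reveal copy number.

Then I will split fresh membranes. Assuming arginine looks promising, one half gets 200 mM, with the pH corrected, before detergent and throughout washing and elution. The other gets none. Both go through size exclusion without it.

Blue-native PAGE of the concentrated samples will decide the matter. I want the lowest dose giving mostly single copies, with every subunit still present on SDS-PAGE. I will also look for leftover long particles in the new averages.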